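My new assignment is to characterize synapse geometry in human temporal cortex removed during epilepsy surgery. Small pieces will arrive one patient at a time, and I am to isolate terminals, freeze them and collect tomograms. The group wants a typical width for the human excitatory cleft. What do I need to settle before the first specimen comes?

Every junction I image will have been torn from its dendrite. Sometimes the postsynaptic membrane closes into a compartment, and sometimes only an open patch stays attached. In adult rat hippocampus, under one set of isolation conditions, the open kind has clefts about 30% wider than intact cultured synapses, while the sealed kind is near the cultured width. Human cortex may or may not do this. That gives me a reason to look, but no factor to divide by. If it does, a single average would partly describe how my tissue broke.

First I need both kinds from one buffer. A reasonable starting recipe is to homogenize in ice-cold 0.32 M sucrose, 4 mM HEPES and 1 mM EDTA at pH 7.4, and spin at 800 g for 10 minutes at 4°C. I will immediately mix the supernatant 1:1 with 10 nm gold bead solution and freeze grids. If roughly a fifth are sealed, as one would expect with rat material, finding ten means imaging around fifty terminals.

The step that matters most is labeling each terminal open or sealed before I measure it. A handsome postsynaptic density cannot substitute for this, because in the rat its clusters are similar in width even where the clefts differ.

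Next I will measure about ten of each class per preparation, always from bilayer center to bilayer center, aiming for three specimens. The sealed terminals are my control, matched for patient, buffer and imaging. If open clefts come out several nanometers wider time after time, I will not treat their width as native. If the classes agree, I have no grounds for importing the rat excess.

Agreement would still leave room for isolation to have altered both. A native human width needs intact synapses, or sealed terminals shown to match them under the same measurement. I will report the two classes separately, and ask now for part of each specimen to be reserved for imaging intact tissue.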